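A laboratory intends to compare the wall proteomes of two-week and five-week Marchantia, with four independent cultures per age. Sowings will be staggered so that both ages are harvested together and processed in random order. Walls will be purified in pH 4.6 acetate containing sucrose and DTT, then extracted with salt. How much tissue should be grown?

Batch effects would ordinarily be the first concern, but the shared harvest and random order keep them from tracking age. The harder problem is that any harvest estimate assumes usable extracts from both groups. When one group carries more material that can react with protein after grinding, preparation damage can masquerade as biology, however much is grown.

Here phenolics roughly double with age, and mature extracts darken severely despite DTT, probably because enzymes oxidize wall-retained phenolics while acidity weakens the reductant. Proteins obscured in this way would seem to decline with development.

The buffer must therefore be settled first, since gel filtration cannot remove the dark products. For both ages, include 10 mM of the acid-tolerant reductant TCEP with 20 mM DTT and about 1% polyvinylpolypyrrolidone, restoring pH 4.6 before any tissue is broken. Even then, older thalli yield about a quarter as much protein per gram. Budget 4 g of young and 35–40 g of mature tissue per replicate, and pilot the TCEP buffer on the oldest material.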